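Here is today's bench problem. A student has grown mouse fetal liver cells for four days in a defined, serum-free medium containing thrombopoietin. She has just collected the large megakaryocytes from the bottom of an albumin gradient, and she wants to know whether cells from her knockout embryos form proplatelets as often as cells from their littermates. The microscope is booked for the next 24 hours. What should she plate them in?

Ordinarily you would reuse the growth medium, which costs you proplatelets if it contains serum. Mouse megakaryocytes matured in serum should go into serum-free medium straight after enrichment, because more then extend proplatelets within 24 hours, apparently through G1 arrest. Marrow cells do so even without their usual hirudin. Results across laboratories are mixed, so you would check that with a split culture. But look at her medium. She has no serum to withdraw. She should plate both genotypes in fresh growth medium and score them as usual.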